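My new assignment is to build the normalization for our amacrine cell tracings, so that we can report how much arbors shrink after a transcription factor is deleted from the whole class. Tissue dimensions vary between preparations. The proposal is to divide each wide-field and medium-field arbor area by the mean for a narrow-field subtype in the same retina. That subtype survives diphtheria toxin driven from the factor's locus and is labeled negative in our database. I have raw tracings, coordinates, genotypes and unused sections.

The ratio works only if deletion leaves my denominator alone, and toxin survival can't guarantee that. Expression too weak to kill could still help set arbor size. If the factor declines from wide-field to narrow-field cells, deletion may shrink even the narrowest.

The normalized fold change equals the true fold change divided by the reference cells' fold change. Equal proportional shrinkage would therefore look like no effect at all.

Before coding, I'll run fluorescent in situ hybridization on the spare sections, identify subtypes independently, and calculate each cell's mean intensity minus background, with knockouts checking specificity. If the reference cells express the factor, I'll analyze them as another potentially affected population. I'll compare absolute areas between littermates at matched retinal positions, include preparation batch in the model, and treat mice as replicates. Stratification, markers and counts will help exclude misidentification and selective loss.

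If a sensitive assay finds nothing and their raw areas are stable, I can keep the proposed reference. Evidence for such shifts comes from one factor, so I can't borrow a correction value. Our own tracings must supply the magnitude.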